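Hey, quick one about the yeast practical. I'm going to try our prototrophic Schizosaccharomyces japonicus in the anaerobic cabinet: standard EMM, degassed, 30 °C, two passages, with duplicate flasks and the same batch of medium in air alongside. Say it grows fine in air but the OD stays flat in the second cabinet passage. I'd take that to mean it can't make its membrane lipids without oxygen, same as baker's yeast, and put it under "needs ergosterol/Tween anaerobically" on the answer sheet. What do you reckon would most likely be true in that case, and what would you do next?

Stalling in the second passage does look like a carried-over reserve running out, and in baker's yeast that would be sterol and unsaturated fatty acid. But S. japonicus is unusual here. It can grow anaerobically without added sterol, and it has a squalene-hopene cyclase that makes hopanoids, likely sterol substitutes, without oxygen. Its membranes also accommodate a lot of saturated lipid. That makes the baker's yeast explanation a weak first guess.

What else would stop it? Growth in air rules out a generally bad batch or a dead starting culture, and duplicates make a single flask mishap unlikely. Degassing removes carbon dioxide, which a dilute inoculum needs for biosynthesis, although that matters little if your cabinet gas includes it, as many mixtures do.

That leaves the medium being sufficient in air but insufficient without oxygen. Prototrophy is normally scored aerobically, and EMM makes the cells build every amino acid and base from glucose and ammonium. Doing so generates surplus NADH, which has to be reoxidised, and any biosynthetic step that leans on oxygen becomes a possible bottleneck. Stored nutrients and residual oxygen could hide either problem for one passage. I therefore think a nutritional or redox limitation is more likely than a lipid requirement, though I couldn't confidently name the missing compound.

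How do I test that without knowing what to add? Swapping the whole medium is safer than guessing. There's some experimental evidence, though not much, that this yeast grows anaerobically in yeast extract with supplements (YES) without ergosterol or Tween. In EMM, some labs get good anaerobic growth and others none, for unknown reasons, so you need to check in your own cabinet.

I'd run EMM and YES side by side at 30 °C with no added lipids, both in air and degassed in the cabinet. Keep each culture in its own medium for both passages and judge the second, once reserves made in air are diluted. Include S. pombe in cabinet YES as an oxygen check.

If S. japonicus stalls only in anaerobic EMM, as I expect, the failure belongs to that medium under your conditions, and the practical should use YES. If it stalls in both cabinet media, look at the strain and set-up. If S. pombe keeps growing, suspect a leak. Leave "needs ergosterol/Tween anaerobically" off the answer sheet.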